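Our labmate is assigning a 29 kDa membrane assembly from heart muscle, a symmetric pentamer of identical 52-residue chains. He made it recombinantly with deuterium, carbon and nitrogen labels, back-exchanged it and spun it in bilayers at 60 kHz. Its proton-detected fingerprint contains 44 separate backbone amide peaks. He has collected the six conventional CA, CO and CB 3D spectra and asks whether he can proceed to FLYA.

Yes, he can. Those six spectra become inadequate when a few hundred distinct residues crowd the amide plane, leaving it unclear which carbons belong together. A single 29 kDa chain would therefore justify an added 4D CO/CA pair or nitrogen-linking pair. His five chains are equivalent, however, so the assignment involves only 52 residues, and the separate amide peaks make carbon grouping straightforward.

He should run the lists he has, allowing 0.07 ppm for protons and 0.4 ppm for heteronuclei. Ten runs of 15,000 iterations with a population of 50 are reasonable. He can retain shifts reproduced in eight or more runs, counting residues that have at least two assigned backbone atoms and form stretches of two or longer.

As with any automated result, he should then confirm each stretch in the spectra and finish by hand. Any amides missing through motion or poor back-exchange would also be missing from a 4D, so those gaps give him no reason to book one.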